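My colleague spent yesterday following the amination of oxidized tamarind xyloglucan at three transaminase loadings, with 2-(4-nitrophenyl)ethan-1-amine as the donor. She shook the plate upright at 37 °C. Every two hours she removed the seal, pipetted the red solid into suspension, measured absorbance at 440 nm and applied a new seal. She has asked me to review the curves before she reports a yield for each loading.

These curves cannot support yields. Opaque suspensions are only semi-quantitative, and any solid on the discarded seals was lost.

She should repeat the run under a single clear adhesive film, shaking the plate upside down so that the liquid contacts the adhesive. The precipitate then builds up there as a transparent coating. At each time point, she should right the plate, read through that same film at 440 nm, and flip it back. Fully reacted 0.1–1.0 mM pyruvate standards, treated alike, convert absorbance to product. Validation on polymers is limited, so important yields also need direct analysis.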